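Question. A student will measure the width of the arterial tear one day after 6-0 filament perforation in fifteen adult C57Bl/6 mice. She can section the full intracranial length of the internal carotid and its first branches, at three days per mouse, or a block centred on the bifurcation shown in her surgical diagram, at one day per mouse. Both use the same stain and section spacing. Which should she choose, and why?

Model answer. The quicker option treats a drawing of the intended route as a record of where an unseen instrument went. Yet an instrument stiffer than the passage around it does not necessarily follow that passage. At an abrupt change of direction it presses on the outer wall and may pierce it, leaving everything beyond untouched.

The filament must negotiate a turn of roughly 55° soon after the carotid enters the skull, before reaching the bifurcation. The small block would therefore miss most tears. Any widths she obtained would describe a minority of mice, and the empty blocks might wrongly suggest rapid healing.

She should section the full length. In C57Bl/6 mice the filament usually appears to perforate the proximal intracranial carotid, probably because it fails to make that turn. The position varies between animals, and probably with strain or filament size, so no short block is dependable. She should make the proximal cut under direct vision, flush with the carotid canal's inner opening, and the distal cuts so as to retain a middle cerebral stump and the proximal anterior cerebral artery. These landmarks have not been validated histologically, so she should section from the proximal end, measure only breaches flanked by intact vessel, and inspect the skull base stump whenever a breach is missing or reaches the edge.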